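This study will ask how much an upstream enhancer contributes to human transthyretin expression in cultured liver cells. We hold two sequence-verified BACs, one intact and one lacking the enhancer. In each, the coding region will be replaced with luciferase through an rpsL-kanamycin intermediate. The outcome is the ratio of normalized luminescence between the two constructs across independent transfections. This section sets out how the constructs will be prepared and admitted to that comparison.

The comparison requires two structurally sound reporters, so both intermediates will carry the cassette opposite to transthyretin. Matching the gene's direction would seem harmless for a self-driven cassette that is later removed, but at this locus it fails to give stable intermediates. We could then have no construct to measure, or mistake a rearranged BAC for an enhancer effect.

The upstream 50-base homology arm will be joined to the cassette's kanamycin end, and the downstream arm to its promoter end. Candidates must pass PCR at both junctions and a pulsed-field digest. After transfer to a fresh streptomycin-resistant host, they must retain that digest and streptomycin sensitivity on regrowth.

The orientation effect is unexplained and known from one locus, so we will verify each BAC separately. If either fails despite working controls, we will flip its cassette before repeating the design.

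Luciferase will be inserted in the gene's direction. We will calculate the deletion-to-intact luminescence ratio only for constructs that have been retransformed, digested again, and sequenced across the insert and junctions.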